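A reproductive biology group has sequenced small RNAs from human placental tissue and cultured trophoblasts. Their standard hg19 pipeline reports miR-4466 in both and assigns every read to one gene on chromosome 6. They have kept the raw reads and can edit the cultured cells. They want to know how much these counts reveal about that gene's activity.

A read records sequence, and the aligner infers its origin. A genome of G bases offers about 2G positions across both strands, each matching L bases with probability 1/4^L. Chance matches therefore number about 2G/4^L, or 0.09 for this 18-nucleotide RNA, and biased composition can raise that.

If a source is missing from the reference, a match elsewhere can collect its reads. Most ribosomal DNA is missing from hg19, and miR-4466 matches a transcribed part of it.

The count thus reflects A + R, where A is mature output from the annotated gene and R is mature output from elsewhere. Deleting the gene should leave the fraction R/(A + R). Neither repeat number nor transcription determines R, which could be zero.

The procedure follows from this. Find candidates by searching a complete assembly with the mature sequence. Realign without discarding ribosomal or multimapping reads, and distinguish transcribed loci by nascent reads that reach their flanks. Then divide mature RNA levels in sequence-confirmed deletion clones by parental levels. Evidence for ribosomal origins is mixed across laboratories, so test the trophoblasts before attributing the counts.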